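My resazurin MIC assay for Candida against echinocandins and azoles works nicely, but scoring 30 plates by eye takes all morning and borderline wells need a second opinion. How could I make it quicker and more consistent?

Read the plates on a plate reader and let a spreadsheet or script call the MICs, so that you only inspect flagged rows. Thirty plates should take under an hour. I'd use fluorescence at about 560 nm excitation and 590 nm emission, with a fixed gain that keeps growth controls below saturation. Absorbance at 570 nm with a 600 nm reference also works, though heavy growth interferes more.

Subtract the cell-free medium and dye blank, then express each well as a percentage of that isolate's growth control. Start by calling the MIC as the lowest concentration giving at least 50% inhibition. Flag weak controls, skipped wells, regrowth at high echinocandin concentrations and endpoint wells at 40 to 60%, which will catch much of the azole trailing.

Keep inoculum and incubation time fixed, staggering setup if necessary. Overgrown wells reduce pink resorufin to a colourless, nonfluorescent product and can falsely look inhibited.

Before switching, read 30 to 50 isolates both ways, including resistant strains, trailers and QC strains. Aim for at least 90% agreement within two dilutions, with no resistant isolates missed. Adjust the threshold by drug class if needed, since dye reduction isn't identical to growth.

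Without a reader, photograph plates on a light box with fixed exposure and white balance, then measure well colour with an ImageJ grid macro.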